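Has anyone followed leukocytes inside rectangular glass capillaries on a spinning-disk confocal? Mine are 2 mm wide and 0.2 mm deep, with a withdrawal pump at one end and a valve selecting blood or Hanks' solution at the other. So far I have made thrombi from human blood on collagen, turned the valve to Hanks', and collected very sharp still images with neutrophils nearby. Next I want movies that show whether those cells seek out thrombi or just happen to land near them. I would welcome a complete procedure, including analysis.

Leave the valve on blood for the whole movie. Healthy neutrophils crawl upstream around thrombi that are still growing in flowing blood. After washout they become slower and lose that preference, even with calcium and magnesium present, so you could wrongly conclude that they ignore thrombi. Pausing the pump does the same, and you should not assume that platelet-poor plasma will substitute. Growing thrombi probably shed plumes of attractant, although this idea rests on modeling and the attractant is unidentified.

1. Coat the capillary with fibrillar collagen at 0.2 mg/mL.
2. Collect blood into hirudin and use it within three hours. Mix in 1 µM DiOC6 and 2 µg/mL Hoechst to see platelets and nuclei without washing.
3. Calculate flow as Q = γwh²/6, where γ is 100 s⁻¹, w is width and h is depth. Your capillary needs 80 µL/min, so supply 2.4 mL plus dead volume. Guidance is less reliable at 200 s⁻¹, and downstream rolling takes over at 300–500 s⁻¹.
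4. Grow thrombi for about ten minutes. Focus on the wall nearest the objective and record for twenty more at the same flow.
5. Segment the thrombi at successive times, so that each cell position is compared with the current boundary.
6. Inspect tracks and speed distributions to separate rollers from crawlers. For crawlers, calculate speed, each step's angle to the flow, and distance from cell center to nearest thrombus edge.
7. For each donor, generate as many random tracks as real ones, matched in length and speed and starting at random points in that field. Compare the two sets of distances.

Look for an upstream bias and shorter distances than chance gives, since normal speed alone does not show guidance. Individual cells often wander, and an occasional healthy donor shows no clear proximity. If direction is missing, examine blood flow, shear and thrombus growth first.

Save the Hanks' for a separate negative control. Evidence on the size of the slowing is limited, so measure it in your own capillaries.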